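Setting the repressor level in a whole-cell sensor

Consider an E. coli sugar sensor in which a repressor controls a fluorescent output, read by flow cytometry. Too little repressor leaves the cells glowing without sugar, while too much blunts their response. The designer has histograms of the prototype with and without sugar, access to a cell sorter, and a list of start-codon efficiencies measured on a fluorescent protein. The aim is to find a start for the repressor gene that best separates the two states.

The choice should be made by screening the repressor gene itself. Listed efficiencies partly reflect the coding sequence used to measure them. With a different sequence downstream, even canonical starts can differ severalfold from their listed strengths and exchange ranks, although the promoter and ribosome-binding site are unchanged. A handpicked series can therefore skip a narrow working range.

After checking the repressor's early codons for additional in-frame starts, replace its start with three fully degenerate bases. Verify the base mixture by sequencing, and collect at least 300 transformants, which gives about a 99% chance of including any given codon. Sort for cells that are dark without sugar, regrow them, and then sort for cells that are bright with it. Test individual survivors against the prototype for response and growth. Sequence the best and rebuild them in a fresh plasmid to confirm that the codon is responsible, retaining unconventional starts that perform well.

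This dependence on context is documented for only a few E. coli genes. To learn its size for a particular repressor, measure that protein directly across the variants.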